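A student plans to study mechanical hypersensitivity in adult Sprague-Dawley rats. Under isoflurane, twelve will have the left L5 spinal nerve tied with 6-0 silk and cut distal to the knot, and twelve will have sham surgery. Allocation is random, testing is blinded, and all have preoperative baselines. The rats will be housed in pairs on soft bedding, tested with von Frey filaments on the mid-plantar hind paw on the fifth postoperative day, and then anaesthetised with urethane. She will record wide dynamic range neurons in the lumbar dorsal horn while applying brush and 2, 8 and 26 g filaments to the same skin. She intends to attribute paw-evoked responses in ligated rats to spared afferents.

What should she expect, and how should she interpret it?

By the fifth day, most ligated rats should withdraw the left paw at lower forces than at baseline, while shams should change little. The mid-plantar skin is supplied by overlapping L4 and L5 fibres, so it will be partly denervated but should remain responsive. Dorsal horn results are less predictable. Wide dynamic range neurons may show more spontaneous firing, larger receptive fields or stronger responses to brush and light filaments, but evoked firing could also be unchanged or lower because some input has been removed.

The attribution would fail if injured L5 axons could still carry signals from the paw. That is implausible here, because the nerve is cut as well as tied, and five days is far too short for regeneration to the foot. Ectopic activity from the L5 ganglion can still reach the cord, but it would not be time-locked to gentle stimulation of the skin. Urethane and surgical injury may alter excitability, although shams share both, and neither creates another route from the paw.

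The remaining risk lies in confusing the route of a response with the cause of its enlargement. Spared fibres could be sensitised themselves, or could deliver normal input to a cord made more excitable by injured fibres or reduced inhibition. Neurons found by stimulating the paw are also those that retained input, so they will not represent the most heavily deafferented cells.

The experiment can proceed as designed, and paw-evoked responses can confidently be attributed to spared afferents, chiefly those of L4. Any increase over sham should be read as greater responsiveness of that surviving pathway, leaving open whether the change arose in the periphery or the cord.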